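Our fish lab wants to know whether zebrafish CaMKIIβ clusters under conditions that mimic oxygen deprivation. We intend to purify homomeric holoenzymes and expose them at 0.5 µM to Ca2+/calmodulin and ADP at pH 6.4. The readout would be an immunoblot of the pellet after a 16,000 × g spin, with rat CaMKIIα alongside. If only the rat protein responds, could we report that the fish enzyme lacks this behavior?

You could end up reporting a missing ability when your spin had simply failed to reveal it. The major adult rodent β variant, at 0.5 µM, barely shows induced pelleting at 16,000 × g but shows it clearly at 100,000 × g. Rat α responds at the lower force, so it offers no protection against that mistake. Whether zebrafish β shares this behavior is unproven, but the harder spin with matched controls is the place to start.

Pre-clear your stock at 100,000 × g for 45 min at 4 °C. Induce for 5 min at room temperature with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP at pH 6.4. Make non-induced tubes with 50 mM EGTA and none of those three additions, at pH 7.4 and also at pH 6.4 to reveal any effect of acidity alone.

Spin at 100,000 × g for 30 min at 4 °C, keeping a parallel 16,000 × g set to check whether force matters for your protein. Blot both fractions, compare each reaction with controls spun at the same force, and hold off any negative claim until you have the high-speed result.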